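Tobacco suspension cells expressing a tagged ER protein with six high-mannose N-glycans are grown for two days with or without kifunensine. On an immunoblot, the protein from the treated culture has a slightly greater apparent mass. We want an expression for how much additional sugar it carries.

Apparent mass is approximately polypeptide plus glycans, so the shift is D = ΔP + ΔG. One to four extra mannoses per glycan give ΔG ≈ 1–4 kDa. An uncleaved signal sequence gives ΔP ≈ 2–4 kDa, so D cannot distinguish them.

Nor can we assume ΔP = 0. Overexpressed mammalian EDEM1 can stay shifted without its N-glycans after prolonged kifunensine, perhaps through delayed cleavage, although that mechanism and its relevance to plants are unestablished.

Complete PNGase F digestion of both denatured samples leaves a gap R ≈ ΔP. Measure D and R on one gel, and then ΔG ≈ D − R.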